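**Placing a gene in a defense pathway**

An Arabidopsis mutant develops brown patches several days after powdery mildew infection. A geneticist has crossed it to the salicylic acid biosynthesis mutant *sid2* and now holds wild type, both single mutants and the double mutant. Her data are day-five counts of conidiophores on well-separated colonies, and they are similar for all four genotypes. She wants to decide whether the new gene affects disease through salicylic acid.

A double mutant can reveal suppression of resistance only if the assay detects resistance in the single mutant. These counts may not. Mildew needs living tissue, and the light inoculation that keeps colonies apart can also delay and weaken necrosis. Leaves collected on day five may therefore look fully susceptible. The essential change is to inoculate heavily, harvest later and score by area.

Grow all four genotypes for about three weeks and inoculate them together at roughly 100 conidia/mm². Confirm the dose on agar-coated coverslips set among the pots, and keep uninoculated plants to establish that lesions require infection.

On day seven, collect at least ten leaves per genotype, each from a different plant. If a pilot shows lesions beginning earlier or later than about day four, harvest all genotypes about three days after onset in the single mutant. Photograph the leaves, measure their green, yellow and brown fractions, and stain with trypan blue.

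Count mature conidiophores in five random fields of about 0.16 mm² per leaf. Retain dead and empty fields, since discarding them inflates sporulation. Colonies will have merged, so calculate:

conidiophores/mm² = total count ÷ (number of fields × field area)

Treat plants as replicates and repeat the inoculation independently. Run a parallel set at about 1 conidium/mm², measuring hyphal length through day four and conidiophores per colony on day five, to detect earlier resistance.

Now interpret the cross. If the new mutant sporulates less than wild type, but the double mutant matches *sid2*, the resistance requires SID2. Accept an absence of resistance in the single mutant only if its lesions appeared well before harvest.

These settings derive from one mutant, and density's separate contribution is uncertain. To examine it, compare genotypes per area at 1, 20 and 100 conidia/mm² on both days five and seven. Even if lesions and resistance disappear together, necrosis has not been proved the cause.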